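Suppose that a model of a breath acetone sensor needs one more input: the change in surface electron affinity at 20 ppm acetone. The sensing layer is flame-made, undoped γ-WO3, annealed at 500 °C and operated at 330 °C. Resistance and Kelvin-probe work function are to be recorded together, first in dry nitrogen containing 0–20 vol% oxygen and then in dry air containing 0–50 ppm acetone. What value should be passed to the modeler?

A work function change is the sum of changes in band bending, electron affinity and the bulk Fermi position. Extracting the affinity therefore requires a separate measure of band bending. This usually comes from resistance, calibrated with dry oxygen on the assumption that oxygen changes nothing else.

Dryness does not guarantee that assumption. On flame-made, undoped γ-WO3, the dry oxygen series gives a non-monotonic relation between resistance R and work function φ, even though acetone in dry air gives a log-linear one. A line forced through the oxygen points has a slope set by the choice of points, and the calculated affinity would carry that arbitrary choice into the model.

Begin by finding out whether the film has a reference line. At 330 °C, step dry oxygen from 20% to 0% and back, allowing both signals to settle at every level. Plot ln R against φ. Only if the plot is straight and retraces should its slope, b, be used. In that event, the band-bending change under acetone is ln(R/R_air)/b, and subtracting it from Δφ gives the affinity change, provided the bulk term stays fixed.

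If the plot is non-monotonic, leave it unfitted. Measure acetone at constant oxygen, taking dry synthetic air as the baseline for both signals, so that Δφ = φ − φ_air. Confirm that the series is log-linear and the shifts are well above probe noise, then fit

ln(R/R_air) = Δφ/(mkT).

Here Δφ is in eV and kT is 0.052 eV. Expect m somewhat above one. A slope of 16 per eV, for example, would mean m ≈ 1.2.

This m is apparent, because an affinity or bulk change proportional to band bending would leave the line straight. A good fit therefore cannot justify entering zero for the affinity. When the oxygen series is non-monotonic, give the modeler the apparent m and mark the affinity change as undetermined.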